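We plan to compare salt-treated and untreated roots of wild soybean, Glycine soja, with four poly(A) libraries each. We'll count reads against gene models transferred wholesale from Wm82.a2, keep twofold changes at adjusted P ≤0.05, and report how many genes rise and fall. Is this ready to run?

Your tally treats every annotated entry as a separate messenger RNA. When many entries actually collect signal from one background material, a single shift in that material gets counted many times over.

Wm82.a2 lists dozens of ribosomal DNA segments as genes. Possibly through unequal rRNA carryover, they can pass the usual filters together and supply a quarter to a third of one direction. I suspect your transferred annotation inherited them. If so, and salted roots yield less rRNA, you would overstate repression.

Add a sequence check before running. Compare your models with nuclear and organellar rRNAs, flagging matches of about 90% identity over 100 bases and inspecting borderline ones. Plot each library's rRNA read fraction by treatment, even though you select for poly(A). Remove flagged models before normalizing and testing, and report the numbers rising and falling both with and without them.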